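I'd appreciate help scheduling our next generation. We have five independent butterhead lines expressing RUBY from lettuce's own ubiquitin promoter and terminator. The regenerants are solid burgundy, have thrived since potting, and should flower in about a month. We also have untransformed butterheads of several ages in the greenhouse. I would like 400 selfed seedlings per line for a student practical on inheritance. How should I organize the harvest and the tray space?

Put wild-type pollen on their stigmas from the day the first flowers open, using your mixed-age butterheads as a continuous supply. Solid red plants with this cassette appear largely male sterile, even when they thrive and make yellow pollen, so expect just 0–50 selfed seeds each. Tag the crossed heads, pick them about two weeks later, and allow the others to self. Book trays only after counting filled seed, because crossing also yields just tens per line. For hundreds of selfed seedlings, rebuild with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator.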